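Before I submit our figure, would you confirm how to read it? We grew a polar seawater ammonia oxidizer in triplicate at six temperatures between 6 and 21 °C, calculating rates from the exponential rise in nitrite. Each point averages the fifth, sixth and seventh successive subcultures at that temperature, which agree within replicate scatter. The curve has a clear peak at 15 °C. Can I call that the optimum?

Yes, report 15 °C. A peak can mislead when it comes from cells recently shifted to a warmer incubator, because they may grow briskly at first and weaken over later transfers. Your points come from subcultures five through seven and agree with one another, so they already describe sustained growth. Plot the mean rates with their replicate errors, take the highest as the optimum among the temperatures tested, and say in the legend which subcultures you used. You can submit without any more incubations.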